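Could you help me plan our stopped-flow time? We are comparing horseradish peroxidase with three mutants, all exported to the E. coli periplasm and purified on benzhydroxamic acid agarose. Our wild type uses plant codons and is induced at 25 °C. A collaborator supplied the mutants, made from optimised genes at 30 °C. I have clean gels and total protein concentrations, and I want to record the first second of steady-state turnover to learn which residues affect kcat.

Postpone the booking until you have comparable samples. Faster observation cannot separate a residue's effect from that of codon choice or induction temperature, which may change apparent kcat severalfold with no mutation at all. Sticking to your affinity resin does not certify full activity.

1. Most importantly, make every mutant from your wild-type plasmid, leaving all other codons alone.
2. Prepare wild type at both temperatures. Use the one with better specific activity for everything, with one host, induction and purification protocol. Increase culture volume if yields are low.
3. Bring several independently grown batches of each protein, and judge differences against their scatter.
4. Titrate reactive enzyme if you can. Report its share of total protein, and use kcat = Vmax/[active sites].
5. Reproduce any important mutant-to-wild-type ratio with both proteins made at the other temperature.

I am extrapolating from sparse evidence on a protease, although your enzyme is also a difficult folder. Your two wild-type conditions, replicated, will show whether temperature matters here. Anything measured on the present samples must be reported as apparent and confounded by expression history.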